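A cell biologist would naturally assume that the lung culture passing nanoparticles more slowly has less active cells. But cultures grown in air build surface liquid of different depths. A deeper layer possibly holds particles up, so the lag may say little about the cells.

Likewise, a microscopist measuring height with a hovering pipette assumes a constant gap beneath it. The gap actually narrows over strongly charged surfaces, exaggerating the thickness of weakly charged films on them. Both comparisons treat as equal a background quantity that varies.

Exercise

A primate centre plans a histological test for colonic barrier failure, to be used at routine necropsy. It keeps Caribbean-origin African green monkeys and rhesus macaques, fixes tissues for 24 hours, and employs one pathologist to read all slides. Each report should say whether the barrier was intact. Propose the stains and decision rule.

Solution

A single cutoff for lamina propria lipopolysaccharide (LPS) and myeloperoxidase would also presume equal backgrounds. Each species' resting content of these markers is the counterpart of liquid depth or pipette gap. Healthy green monkeys have more than healthy rhesus, and as much as some rhesus with chronic SIV, despite an unbroken lining and virtually LPS-free distant nodes. A rhesus cutoff would diagnose healthy animals as diseased.

Unlike the gap, this offset cannot be calculated, so build a separate healthy, uninfected range for each species, averaging positive area over 9–12 fields at 200×. Add claudin-3 to measure damaged epithelial length, and stain an axillary node for LPS and E. coli, with chronically infected rhesus tissue as a positive control. Report failure when staining exceeds the species' own range, the epithelium is broken, and microbial products have reached the node.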